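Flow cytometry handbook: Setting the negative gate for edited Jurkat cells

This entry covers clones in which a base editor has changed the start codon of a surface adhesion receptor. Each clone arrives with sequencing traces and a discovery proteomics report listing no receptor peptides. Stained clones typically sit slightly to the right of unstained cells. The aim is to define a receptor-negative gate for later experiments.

1. Treat the shift as possibly real. Start-codon loss or an immediate frameshift can leave roughly 10% expression, despite absent peptides and many out-of-frame ATGs before the next usable one.
2. Delete the gene independently, verifying the locus and transcript loss, because gating needs cells that cannot make receptor.
3. Stain edited (M), deleted (N) and parental (W) cells together. Using mean fluorescence, (M − N)/(W − N) estimates what remains.
4. Gate on the deletion unless replicates show that the clone matches it. The 10% comes from one protein, and receptors may differ either way.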